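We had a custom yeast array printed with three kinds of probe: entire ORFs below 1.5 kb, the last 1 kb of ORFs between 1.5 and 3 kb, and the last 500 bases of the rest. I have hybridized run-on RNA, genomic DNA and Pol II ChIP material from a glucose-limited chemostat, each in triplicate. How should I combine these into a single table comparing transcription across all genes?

It is tempting to shift the three probe sets until they join up. However, run-on signal tends to slide downward with gene length within a set, faster than ChIP does, and neither shifting nor genomic DNA division removes that excess.

Divide run-on by same-array genomic DNA, normalize, and average the triplicates. Standardize log2 run-on and log2 ChIP over all common genes, keeping the run-on mean m and standard deviation s.

Now fit six lowess curves of z-score against length, one per assay per probe type. Use the full ORF length even for fragment probes, and widen the span from 20% if the fits wobble. For each gene, read off d, the run-on curve minus the ChIP curve for its probe type. Enter 2^((run-on z − d) × s + m) in your table.

This approach comes from a single, different array and trusts ChIP's length trend, so plot your own fold error, 2^(d × s). If it stays near one, leave the data alone. Otherwise, verify that corrected values follow ChIP across both boundaries.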